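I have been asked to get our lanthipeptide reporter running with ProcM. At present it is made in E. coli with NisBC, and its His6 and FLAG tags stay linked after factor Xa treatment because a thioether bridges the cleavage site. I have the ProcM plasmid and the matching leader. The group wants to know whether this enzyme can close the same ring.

Changing only the leader and enzyme would leave FLAG in the substrate. That acidic tag can prevent cyclization with ProcM even though NisBC accepts it, and ProcM's tolerance of natural cores is no guarantee. I could mistake a working enzyme for a dead one.

I'll build a version with the more neutral HA replacing FLAG and run both, with and without ProcM. For each, I'll calculate resistance as 100 times digested signal over mock-digested signal. The evidence for choosing HA is narrow, so the direct comparison matters.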